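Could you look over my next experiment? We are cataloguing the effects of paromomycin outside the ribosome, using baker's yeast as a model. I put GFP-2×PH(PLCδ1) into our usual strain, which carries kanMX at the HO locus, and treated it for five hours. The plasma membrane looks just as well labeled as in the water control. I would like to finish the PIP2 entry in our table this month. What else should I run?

Leave that entry open until you have tested cells with partly lowered PIP2. With a normal supply, the reporter can stay put despite an active binder, probably by shielding the lipid it occupies.

Switch to a strain without kanMX, which confers aminoglycoside cross-resistance. Introduce the reporter and galactose-inducible myristoylated PI3K p110α, with kinase-dead enzyme in parallel. Grow in raffinose, then give five hours of 2% galactose, with or without paromomycin. Above all, check that active enzyme alone leaves intermediate labeling. The CAAX version is too strong for this.

Score over 100 cells per condition in at least three experiments. You are looking for a bigger fall in the percentage labeled with active enzyme than with the control.

Next, spot reporter-free cells expressing the milder, soluble p110α on a tolerated dose. Ask whether they suffer more than kinase-dead cells on the same plate, since galactose itself may increase toxicity.

I am extrapolating from neomycin, so look for agreement between both readouts. Then measure total PIP2 to separate masking from loss.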